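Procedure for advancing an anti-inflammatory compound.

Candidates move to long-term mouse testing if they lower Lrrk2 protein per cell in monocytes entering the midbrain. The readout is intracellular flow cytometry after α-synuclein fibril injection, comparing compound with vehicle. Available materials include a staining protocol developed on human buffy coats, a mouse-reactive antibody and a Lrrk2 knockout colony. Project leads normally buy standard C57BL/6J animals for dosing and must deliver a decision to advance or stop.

A quick run in standard mice could reject an effective compound, because vehicle-treated cells may already sit at background. Cultured mouse macrophages have about fivefold less LRRK2 than their human counterparts, and even a good antibody cannot show a fall from an undetectable baseline.

1. Dose BAC transgenics carrying unmutated mouse Lrrk2 under its native promoter (JAX 012466). This choice matters most, since their roughly human macrophage levels leave room to see a decrease. Add knockouts to every run for background and a few nontransgenic littermates to assess endogenous detection.
2. Establish the assay on spleen, where cells are plentiful. After surface staining, fixation and permeabilization, titrate Alexa Fluor 647-conjugated c41-2 to maximize separation of transgenic and knockout live CD45-positive, CD11b-positive cells. Flat littermates beside positive transgenics indicate a detection limit. If both are flat, troubleshoot staining.
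3. Give bilateral midbrain injections of 10 µg fibrils, with saline controls, because uninflamed brain yields few monocytes. Harvest blood and perfused midbrain after 72 hours. Release cells using collagenase IV (1 mg/mL) and DNase I (20 µg/mL) at 37°C for 35 minutes.
4. Gate CD11b-positive cells, exclude neutrophils by Ly6G, and separate CD45-high infiltrates from CD45-low microglia. Score both Ly6C fractions, or you may discard the richest cells, which can be Ly6C-negative.
5. Subtract the matching knockout median from each transgenic median, because background varies by population and tissue. Fractional reduction is 1 − (compound signal/vehicle signal).
6. Confirm that vehicle animals show signal in both infiltrate fractions and little in microglia or T cells. Examine paired blood to learn whether levels are higher after recruitment.
7. State that the decision rests on overexpression, which may change cell behavior. Immunoblot sorted cells when native levels are required.

This assay has a narrow evidence base, so complete step 2 before dosing a cohort.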